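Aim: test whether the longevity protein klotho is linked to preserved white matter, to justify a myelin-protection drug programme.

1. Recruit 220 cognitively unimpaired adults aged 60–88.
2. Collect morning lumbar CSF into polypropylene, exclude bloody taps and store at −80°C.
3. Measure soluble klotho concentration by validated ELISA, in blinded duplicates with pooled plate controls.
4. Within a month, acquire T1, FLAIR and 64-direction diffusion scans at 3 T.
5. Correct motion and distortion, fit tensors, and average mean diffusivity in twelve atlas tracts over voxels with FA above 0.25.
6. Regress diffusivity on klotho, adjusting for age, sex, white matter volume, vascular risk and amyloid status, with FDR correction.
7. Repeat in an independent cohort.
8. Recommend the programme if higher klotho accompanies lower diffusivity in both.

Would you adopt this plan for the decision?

The useful comparison here is between the diffusivity difference you hope to detect and the difference that fluid alone could produce. White matter has a mean diffusivity of roughly 0.75 square micrometres per millisecond, against about 3 for CSF. Just 2% more fluid in a voxel therefore raises the fitted value by roughly 3 to 6%, which could match or exceed a plausible klotho effect. Your FA threshold offers limited protection, because a callosal voxel starting near 0.7 can contain substantial CSF and still pass 0.25.

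That would mostly add noise if klotho were unrelated to fluid spaces. However, much of CSF klotho comes from the choroid plexus, and its lumbar concentration reflects secretion, fluid turnover and transport. Ventricular volume varies severalfold at these ages, and enlargement can accompany altered turnover and declining plexus function. People with larger ventricles could therefore have both lower klotho and more contaminated tract voxels, producing your predicted association without any difference in myelin. Adjusting for white matter volume captures this poorly, since an extra 30 mL can double the ventricles while equalling only about 7% of white matter. A second cohort would probably reproduce the same bias.

Other concerns are less persuasive. Polypropylene, morning collection and excluding bloody taps address the main sampling problems, and a month is short compared with white matter ageing.

I would not adopt the decision rule as written, and would make two changes. First, acquire multishell diffusion data and use free-water-corrected diffusivity in tract cores, away from CSF boundaries, as the primary outcome. Second, add ventricular and total CSF volumes, scaled to head size, to the model, and require the association to survive in both cohorts. I am fairly confident that the risk of a misleading positive is real, though unsure of its size. A surviving association would support a link with preserved tissue and justify exploratory drug work, while leaving myelin specificity and causation open.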